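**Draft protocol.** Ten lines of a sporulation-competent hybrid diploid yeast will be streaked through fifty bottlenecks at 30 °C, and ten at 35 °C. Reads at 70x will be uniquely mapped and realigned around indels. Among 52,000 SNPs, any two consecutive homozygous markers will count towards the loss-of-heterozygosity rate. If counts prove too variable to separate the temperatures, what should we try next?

**Comments.** This design screens a vast, mostly unchanged background and believes every exception. Mistakes then accumulate with the amount screened, whether or not anything has happened. Viral RNA recovered from blood shows the danger: sparse sequence errors, probably oxidative damage, can make one batch look far more diverse than another from the same stock.

Here, false tracts would raise both rates and could obscure a temperature effect. Runs of under ten SNPs, especially two or three, can be wrong even with the proposed coverage and alignment, probably because the diploid is misgenotyped. Before adding lines, do the following.

1. Recount using runs of at least ten SNPs, before any merging. Exclude shorter ones unless independently verified.
2. Sporulate several lines from each temperature and sequence four sister spores per line.
3. Score 4:0 tracts as confirmed, and 2:2 or 3:1 tracts as contradicted.
4. Take the lowest SNP threshold that excludes every contradicted tract, apply it to all twenty lines, and compare temperatures again.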